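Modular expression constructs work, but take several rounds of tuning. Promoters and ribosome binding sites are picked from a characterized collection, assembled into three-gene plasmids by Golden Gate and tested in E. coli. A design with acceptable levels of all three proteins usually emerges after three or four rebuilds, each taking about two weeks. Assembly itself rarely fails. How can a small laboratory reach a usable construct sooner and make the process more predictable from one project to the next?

Replace the sequential rebuilds with one combinatorial round. Since assembly is reliable, put an equimolar mix of three ribosome binding sites per gene, spanning roughly thirtyfold in strength, into the reactions and keep the promoters fixed. That gives 27 designs, which about 90 colonies will cover well. Screen in a deep-well plate, retest the best five in triplicate and sequence them. Use a low-copy vector and moderate promoters so that burden does not favour mutants.

If the assay is too laborious for that, build about nine defined designs in parallel, varying each gene across low, medium and high, then interpolate for one final build. When the target levels are unknown, three independently inducible promoters let you find them first in a single strain.

Predictability mostly depends on controlling context, because a part characterized with GFP behaves differently beside other sequences. RNA polymerase contacts DNA upstream of a short promoter, so even the four-base assembly scar can shift expression tenfold. Measure each promoter behind the junction you will use and keep that pairing. If it must move, screen random 36-base upstream spacers for the level you want, since spacers designed to be neutral are unreliable, and reuse spacer and promoter as one part. Give each unit a self-cleaving ribozyme and a strong terminator, using different ones (and different spacers) in each unit to limit recombination. Bicistronic translation elements are particularly useful because they reduce the influence of the coding sequence on initiation.

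Keep the backbone, strain and medium constant, and record every variant, including failures, against the same reference construct. Each project can then start with a narrower library, and one or two rounds becomes a realistic target.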